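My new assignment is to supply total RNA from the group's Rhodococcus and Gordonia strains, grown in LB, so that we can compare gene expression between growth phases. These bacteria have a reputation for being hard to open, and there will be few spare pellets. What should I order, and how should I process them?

Steel beads tempt me, but the 1–3 mm ones would waste most of my pellets. TRIzol LS is no safe substitute, since it fails in one strain or more even after lysozyme. What almost always gives visible rRNA bands is lysozyme followed by the RNA Solo silica column. Integrity varies, so I need a gel of every preparation, looking for a 23S:16S ratio around 1.5. I will order that kit and first give each 10 mg wet pellet an hour at 37 °C in 100 µL of 40 mg/mL lysozyme.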